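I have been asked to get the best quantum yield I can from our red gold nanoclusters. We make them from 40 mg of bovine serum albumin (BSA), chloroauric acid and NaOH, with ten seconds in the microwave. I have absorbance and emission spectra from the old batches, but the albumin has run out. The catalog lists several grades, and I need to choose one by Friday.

Purity matters most, so I need at least 98%. The defatted grade sounds cleaner still, but bound fatty acids modestly brighten these clusters. For use straight from the bottle, I should therefore order ≥98% BSA that has not been defatted.

Since I want the maximum, I will also get ≥98% defatted BSA and add six palmitic acid molecules per protein, before or immediately after synthesis. That means 62 µL of 15 mg/mL ethanol stock per batch. I expect roughly a quarter more yield, but the evidence is narrow, so I will run an ethanol-only control.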